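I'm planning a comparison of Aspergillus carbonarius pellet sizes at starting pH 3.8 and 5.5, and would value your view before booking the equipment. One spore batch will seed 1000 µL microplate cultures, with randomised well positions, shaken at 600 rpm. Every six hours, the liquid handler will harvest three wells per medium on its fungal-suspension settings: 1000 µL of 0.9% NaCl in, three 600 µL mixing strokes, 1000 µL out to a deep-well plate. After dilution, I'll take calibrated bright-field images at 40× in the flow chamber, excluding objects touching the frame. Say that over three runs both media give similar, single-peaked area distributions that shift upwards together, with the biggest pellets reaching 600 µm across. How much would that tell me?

My first thought is whether pipetting could break the pellets and make the two media look alike. That would take substantial fragmentation, though, and three mixing strokes on fungal settings is brief handling for tangled pellets already shaken at 600 rpm. Heavy breakage should also give a population of small fragments or hold sizes at a ceiling. You'd have single peaks that keep climbing, with 600 µm pellets surviving, so I don't think shear explains the agreement.

With one spore batch, randomised wells and three runs, you'd have good evidence that starting at pH 3.8 or 5.5 makes little difference to pellet size or its increase over time in these cultures. I'd book the equipment.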